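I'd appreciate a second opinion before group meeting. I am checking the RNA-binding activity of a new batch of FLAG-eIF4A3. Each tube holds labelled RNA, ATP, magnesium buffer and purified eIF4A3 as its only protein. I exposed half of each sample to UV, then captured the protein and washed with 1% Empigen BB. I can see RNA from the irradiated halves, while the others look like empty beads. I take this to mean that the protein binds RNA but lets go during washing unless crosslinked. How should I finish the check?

Your reading is the sensible one. I would expect RNA to survive those washes without UV if MAGOH–Y14 had locked eIF4A3 shut, as happens during splicing. That assembled complex resists Empigen, and an empty lane would then need explaining. With eIF4A3 as the only protein in your tubes, nothing holds the clamp closed, so carry on with crosslinking.

Repeat the assay at a fixed UV dose across several protein concentrations. Include an unirradiated sample, an irradiated sample without protein and, if you have one, a trusted batch of eIF4A3. Keep the washes identical and save a known fraction of each input. To obtain recovery, subtract the no-protein counts from the bound counts, divide by the input counts and multiply by that fraction.

Also digest a crosslinked portion with RNase and run it on an SDS gel. Label at the size of eIF4A3 will confirm that the contact belongs to your protein. Use the recoveries only to compare batches, since UV captures a small share of binding events.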